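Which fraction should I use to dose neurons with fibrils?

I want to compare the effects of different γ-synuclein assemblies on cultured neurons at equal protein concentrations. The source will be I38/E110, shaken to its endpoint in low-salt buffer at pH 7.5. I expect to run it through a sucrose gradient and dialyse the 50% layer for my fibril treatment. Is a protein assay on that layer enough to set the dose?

That assay would set the dose of a mixture. Under your conditions, the 50% layer collects oligomers as well as fibrils, and you couldn't tell which one the neurons were responding to. The contamination is substantial, since something like one third of the reaction is non-pelleting material that looks fibrillar on a gradient.

Take the fibrils out beforehand. After sampling for total protein, give the reaction 30 minutes at 100,000g in its own buffer. Resuspend and assay the pellet, which contains the fibrils and whatever other large aggregates formed.

Layer the supernatant right away over 10–50% (w/v) sucrose and centrifuge at 113,000g for 4 hours. Use fresh monomer and preformed fibrils as position markers, and account for the protein across all fractions. Monomer stays at or above the 10% step, while oligomers move further in. Short fibril pieces could sneak into the deepest fraction, so image it by negative-stain EM and rework the pelleting step if they turn up.

Exchange everything into the same buffer and reassay it. Dose your fibril wells from the pellet and your oligomer wells from the checked gradient material.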